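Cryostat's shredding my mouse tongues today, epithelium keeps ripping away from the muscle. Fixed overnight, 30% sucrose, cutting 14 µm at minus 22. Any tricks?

Try a fresh blade and warm up to about minus 18°C first. Tough keratinized epithelium and the muscle beneath it cut differently, and a dull edge or an overly cold block pulls them apart. Work through these in order, taking a few sections after each change.

1. Fit the new blade, tighten the holder and chuck, and check the anti-roll plate for nicks. Tears that always fall at the same spot on the blade point to the edge or plate.
2. Give the block 20 to 30 minutes at the new temperature, longer if it came from minus 80. For a quick test, hold a gloved thumb on the face for two seconds, well clear of the guarded blade, then cut. If the next sections improve, it was too cold. If they bunch or smear, go a couple of degrees colder.
3. Rotate the block so the blade meets the dorsal epithelium end on or diagonally, rather than along its whole length at once. Cut slowly and steadily.
4. Go up to 18 or 20 µm if your imaging allows it, since thicker sections hold together better.

If it still tears, the preparation is the next suspect. Holey, crumbly muscle suggests incomplete cryoprotection or slow freezing, while a gap between tissue and OCT suggests leftover surface sucrose. For the next tongues, wait until they sink in sucrose, soak for a few hours in equal parts 30% sucrose and OCT, blot well, then leave them in pure OCT for 30 minutes. Freeze in dry ice cooled isopentane. You can thaw and re-embed a bad block this way, though existing ice damage will remain. For irreplaceable blocks, tape transfer is the better fallback.

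Collect onto charged slides and air dry them for 30 to 60 minutes, so the epithelium you've saved doesn't lift during staining.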